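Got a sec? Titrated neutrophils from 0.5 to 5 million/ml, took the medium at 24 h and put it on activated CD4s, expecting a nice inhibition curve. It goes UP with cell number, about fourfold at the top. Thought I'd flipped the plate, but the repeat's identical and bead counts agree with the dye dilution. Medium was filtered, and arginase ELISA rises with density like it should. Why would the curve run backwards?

My best bet is that 24 hours is too early for suppression. Neutrophils can release a small, unidentified T cell stimulatory factor within minutes, while their arginase needs two to three days to deplete arginine. At 24 hours, more cells can simply mean more stimulation. The ELISA measures protein, while arginase works poorly at culture pH and RPMI contains about 1 mM arginine. With counts and dye agreeing twice, I'd believe the curve.

First compare it with cell-free medium incubated and filtered alongside. If the top dose beats that control, you have real stimulation, from that factor or the first two alternatives below. If it only climbs towards the control, you're losing inhibition, which points to the third.

- The neutrophils may be supplying antioxidants or a missing nutrient, so compare with complete serum if yours is dialysed. Support shows most when activation is weak, so titrate anti-CD3/CD28 and add IL-2 to see whether the boost shrinks. If catalase or 50 µM mercaptoethanol lifts the control to the same level, suspect antioxidant rescue.

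- Contaminating monocytes or lymphocytes may be supplying cytokines. Even 2% means 100,000 per ml at your top density. Check CD14 and CD3, measure IL-6 and IL-1β, and see whether the effect disappears after magnetic negative selection.

- Crowding may change what the neutrophils release. Dense cultures can survive better, and their proteases could destroy an inhibitor. Check annexin V at harvest, and if sparse cultures suppress best, make your medium at that density.

Next, I'd harvest at 30 minutes and 24, 48 and 72 hours, using 150 µM arginine with dialysed serum, with and without 1 mM nor-NOHA from the start, plus an inhibitor-only control. Test these near undiluted, since fresh medium restores arginine. The crossover may differ in your hands, but expect dense cultures to suppress by 48 to 72 hours, and nor-NOHA to lift them above control by unmasking the stimulation.

Meanwhile, run one plate with your existing 0.5 and 5 million/ml media, each at 6, 12, 25 and 50%, plus a mixture of the two, the cell-free control and unstimulated CD4s. If diluting the dense medium tenfold reproduces the sparse one, it's a simple dose effect. If it doesn't, density is changing the composition. Measure arginine or ornithine in the leftovers too, and try a 3 kDa filtrate, which should keep the neutrophil factor but lose cytokines.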